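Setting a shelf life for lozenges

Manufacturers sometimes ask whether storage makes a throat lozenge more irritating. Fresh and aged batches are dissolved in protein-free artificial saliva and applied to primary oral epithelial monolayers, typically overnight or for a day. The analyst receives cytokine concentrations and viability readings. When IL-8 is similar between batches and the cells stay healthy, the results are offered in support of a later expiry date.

Such similarity may reflect background masking a difference. Saliva salts at 5–20% can stimulate IL-8 dose-dependently, reaching roughly 15-fold without reducing viability. The effect varies with recipe, cytokine and model, and three-dimensional tissues appear to lack a consistent IL-8 increase. Because evidence is sparse, select all conditions from your own blanks. Titrate saliva from 1 to 20%, divide by medium controls, and retain the highest level within a predetermined tolerance, changing model or vehicle if none passes. Confirm that a known stimulus remains detectable, then compare batches as extract divided by matched blank.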